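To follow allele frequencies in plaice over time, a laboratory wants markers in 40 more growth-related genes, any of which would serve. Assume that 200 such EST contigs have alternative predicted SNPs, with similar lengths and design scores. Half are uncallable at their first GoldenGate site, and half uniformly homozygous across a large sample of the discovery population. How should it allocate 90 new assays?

Model answer. The candidates follow either an inconclusive test or a conclusive negative. An inconclusive test leaves the grounds for a prediction intact, but a negative undermines everything else argued from those grounds.

Uncallable sites probably suffer from something local, such as a variant beneath an oligo. Uniform homozygosity instead implicates the alignment, whose misleading reads probably generate other candidates too. Spreading assays evenly would lower the yield and put the target at greater risk.

Monomorphism persists strongly across a contig's predicted SNPs, whereas retried failures perform about like untried contigs. Rough planning rates, from limited evidence, are a little over half for failed contigs and a little over a third for monomorphic ones, or about 48 markers against 32 from 90 assays. All 90 should therefore go to uncallable contigs, one per gene, with oligos placed away from the failed sites.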